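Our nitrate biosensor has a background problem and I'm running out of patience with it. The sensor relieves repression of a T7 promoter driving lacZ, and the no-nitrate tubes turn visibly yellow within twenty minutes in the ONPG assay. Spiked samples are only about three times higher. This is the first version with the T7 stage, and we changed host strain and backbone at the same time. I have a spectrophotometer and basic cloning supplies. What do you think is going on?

My best bet is that the T7 stage is amplifying a small leak. T7 polymerase is so active, and LacZ so stable, that slightly incomplete repression gives plenty of yellow. First, though, rule out the new host. BL21(DE3) has a functional chromosomal lacZ, which IPTG or lactose will induce, whereas common cloning strains such as DH10B don't make active enzyme on their own.

Run one assay with and without nitrate on the host with empty backbone, the full sensor, and the reporter in a lacZ-negative strain without T7 polymerase. Include a cell-free ONPG blank. Yellow in the empty-vector host points to native LacZ, so move to a lacZ deletion strain, and check that the backbone carries no lacZ alpha fragment that could complement it. Yellow without polymerase suggests backbone readthrough or a cryptic promoter, so add a strong terminator upstream or return to the old backbone. If only the full sensor is yellow, the leak is T7 dependent.

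In that case, lower the polymerase first. Reduce its inducer, add 0.5 to 1% glucose if it is under lac control, or introduce pLysS if the origin and marker are compatible. Next, move the reporter to a low-copy backbone, since extra operator copies can outnumber the repressor. If it still leaks, raise repressor expression and make sure the operator sits immediately beside the T7 transcription start. More repressor only helps up to a point, because repressed T7 promoters keep a residual leak roughly proportional to polymerase level and promoter strength. If the background levels off, swap in a weaker T7 promoter variant or cut the polymerase further, checking that the spiked signal holds up. Nitrate in the medium could also raise the baseline, so compare with a defined medium made in ultrapure water.

Your threefold may also be an underestimate if the spiked tubes are saturating. Try five- and tenfold less cell material, stop with sodium carbonate, spin out debris, and keep A420 between about 0.1 and 1. Compare Miller units, using separate stopping times if needed.

If tuning doesn't help, put the previous sensor into the new host and backbone to isolate the change responsible. Dropping the T7 stage is reasonable if that version gives better separation.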